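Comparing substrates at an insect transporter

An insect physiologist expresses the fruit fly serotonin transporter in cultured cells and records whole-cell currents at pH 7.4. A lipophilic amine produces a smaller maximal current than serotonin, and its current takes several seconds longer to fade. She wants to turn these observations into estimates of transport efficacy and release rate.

Both observations could arise from diffusion through the membrane. The uncharged amine enters the cell and inhibits transport from within. During washing it escapes, binds again and keeps the current going.

The main dataset should therefore be collected in MES-buffered bath at pH 5.5, where the uncharged fraction is roughly 80 times smaller. The potassium-rich pipette solution stays at pH 7.2.

Acid largely restores amplitudes, but decay in buffer can still mislead. Apply the amine for 5 seconds at five to ten times its Km, then move directly into saturating blocker, also at pH 5.5, within 100 ms. Do likewise with serotonin and compare single-exponential fits. The whole gap may close, which identifies rebinding as its cause. Equal rates leave both off-rates unresolved, whereas a surviving gap supports slow release or a slow conformational step.

Experience with this approach varies between laboratories. For the fly protein, verify that serotonin responses tolerate acid and that the blocker acts quickly. The usual 100 µM cocaine is a starting point, and raising it should not accelerate decay.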